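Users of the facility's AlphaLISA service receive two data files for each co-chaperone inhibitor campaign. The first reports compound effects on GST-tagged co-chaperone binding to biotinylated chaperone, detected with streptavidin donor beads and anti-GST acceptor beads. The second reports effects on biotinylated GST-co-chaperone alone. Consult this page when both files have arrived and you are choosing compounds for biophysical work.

A quick report calling every hit in the second file a bead artefact could discard real co-chaperone ligands. That construct contains the target, and ligand binding might alter how its molecules associate and connect beads, although this mechanism is unproven.

1. Hold compounds active in both files, even at equal potency, because one binding event could lower both signals.
2. Prepare biotinylated GST as a control lacking the target. Titrate the dual-tagged co-chaperone to the primary signal, then use both controls at that concentration with identical beads and buffer, so GST dimerisation is comparable.
3. Run all three dose responses. To compare them, convert each signal S to percent inhibition = 100 × (Svehicle − Scompound) / (Svehicle − Sbackground).
4. Discard compounds that inhibit biotinylated GST near their primary potency, since they act without the target.
5. Test those that spare it for binding to GST-free co-chaperone by SPR, including hits flat in both controls for comparison. The pattern's predictive value is unknown, and target aggregation can mimic it.
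6. Confirm by co-immunoprecipitation, normalised to bait, and then in cells, because binding alone does not establish inhibition.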